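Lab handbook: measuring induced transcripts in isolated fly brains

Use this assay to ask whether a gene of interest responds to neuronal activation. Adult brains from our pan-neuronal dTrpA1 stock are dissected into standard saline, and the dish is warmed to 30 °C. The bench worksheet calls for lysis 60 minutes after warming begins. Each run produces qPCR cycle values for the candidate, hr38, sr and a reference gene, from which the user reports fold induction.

These data arise because warmth opens the dTrpA1 channel, neurons fire, and activity-regulated mRNAs accumulate until lysis. How long that takes depends on the stimulus. Dissected brains depolarized with high KCl need about 90 minutes, since at one hour their activity markers are weak and stress genes dominate. This assay drives firing thermogenetically in standard saline, and dissection alone does not cause that lag. Follow the worksheet and harvest at 60 minutes.

1. Keep flies and dissected brains cool enough to leave the channel closed before treatment. Premature firing raises the baseline and shrinks the apparent response.
2. Set aside unwarmed brains in saline for the same duration, and lyse another group directly after dissection. Together, these controls show what incubation itself changes.
3. Warm brains lacking dTrpA1 beside the experimental brains. Temperature can alter gene expression independently of the channel, and this group measures that effect.
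4. Lyse each incubated sample promptly at 60 minutes. That is sufficient for thermogenetic induction, and consistent timing keeps independent replicates comparable.
5. Subtract the reference gene's cycle value from each target's value, then subtract the corresponding control difference to obtain ΔΔCt. With efficient primers, fold induction is 2^(−ΔΔCt). Normalization corrects for unequal RNA input.
6. Examine hr38 first, because it is the main positive control. Its shift in cycles, log2(fold change), should clearly exceed replicate scatter. If it does not, verify the bath temperature, genotype and RNA quality before interpreting the candidate.
7. Retest a positive candidate with another stimulus, such as optogenetic firing in living flies. Many genes respond to only some methods of activation.

Report the result as whole-brain mRNA induction at 60 minutes. Particular cell types may behave differently and need their own validation.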